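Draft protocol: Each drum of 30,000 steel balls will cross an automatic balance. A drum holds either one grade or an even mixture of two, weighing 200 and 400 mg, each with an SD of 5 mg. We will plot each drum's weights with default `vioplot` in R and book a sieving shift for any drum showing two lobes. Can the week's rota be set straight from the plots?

Comments: The rota relies on counting lobes after smoothing, which can fuse groups lying close together. That is probably why default `vioplot` shows one bulge for equal groups about 2.5 SD apart, even in samples this large.

Fusing requires a gap that is small relative to the groups' spread and the smoothing. These grades are 40 SD apart, and the empty stretch between them would occupy most of the plotted range. A mixed drum will be unmistakable, so proceed as drafted.

1. Weigh the balls and draw the default violin for each drum.
2. Release drums with one lobe.
3. Book one sieving shift for each drum with two.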